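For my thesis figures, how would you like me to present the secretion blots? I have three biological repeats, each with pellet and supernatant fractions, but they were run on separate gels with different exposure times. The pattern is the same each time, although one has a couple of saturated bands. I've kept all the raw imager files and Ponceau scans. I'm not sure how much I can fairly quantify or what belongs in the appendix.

I'd show one representative, unsaturated blot in the main figure and all three repeats in the appendix. Separate gels and exposures are fine, provided you compare bands only within a blot.

1. Show pellet and supernatant with size markers, the Ponceau and, if you have one, a lysis control such as GroEL2. Mark any splices and apply contrast changes to the whole image.

2. Quantify the raw files in Fiji or the imager software, with consistent background subtraction. Normalize pellets to total Ponceau signal and supernatants to the culture equivalent loaded, since secretion itself changes their protein content.

3. Express each strain relative to the wild type on that blot and plot all three points. Calculate percentage secreted only if both fractions share a blot and exposure, correcting for loading.

4. Don't quantify saturated bands. Look for a shorter exposure, which the imager may have saved, or rerun leftover sample at twofold dilutions. Otherwise, plot the two usable repeats without statistics and say why.

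5. Put uncropped blots, Ponceau scans, exposure times and densitometry values in the appendix.

In the legend, state the amounts loaded and "representative of three biological replicates". If the result is essentially present versus absent, I'd skip densitometry, as the blots make the case themselves.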